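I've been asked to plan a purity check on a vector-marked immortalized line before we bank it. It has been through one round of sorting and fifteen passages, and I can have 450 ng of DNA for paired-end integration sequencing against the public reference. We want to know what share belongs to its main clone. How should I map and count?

Somewhere I'll need a rule for which matches are believable. If I make it demand near-perfection, real things that share an imperfection will all be left off my list. It reminds me of antibodies against phosphorylated motifs: count only the full matches on a protein, and you overlook partial ones that really contribute to the band.

My whole answer hangs on one flank, read over and over. Should it align poorly, probably through a difference between our line and the reference, I'd lose almost all those reads and see only the minor clones. I might throw out a nearly pure culture as a mixture. Most sites are fine, but I can't tell beforehand whether this one is.

So I won't rely on BLAT at 95% whole-read identity, which can make a dominant site disappear. I'll use BWA-MEM and ask for high mapping quality, at least 60 aligned bases and no mismatch in the first three after the vector. Single-cell clones with independently measured copy numbers will test those settings.

I also expect a big clone to exhaust its shear lengths and look too small, even with statistical correction. I'll put unique molecular identifiers in the linker, calculate the share from those, and compare it with the raw read fraction.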